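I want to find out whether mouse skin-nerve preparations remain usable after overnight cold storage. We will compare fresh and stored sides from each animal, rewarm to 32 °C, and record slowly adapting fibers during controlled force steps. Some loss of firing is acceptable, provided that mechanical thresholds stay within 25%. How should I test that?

You hope to demonstrate sameness, and a blunt measurement produces apparent sameness very easily. Any method whose increments exceed your tolerance can pass something that ought to fail.

Von Frey filaments, the usual choice, are spaced about 50 to 150% apart, against your tolerance of 25%. Stored fibers could fire less and start later, yet share a median filament with fresh ones. You would then approve storage on a result that never established preserved thresholds.

Define threshold as the force at the first spike on a continuous, feedback-controlled ramp. This removes the rounding and is probably more sensitive. Begin with 0 to 100 mN in 10 seconds, adjust in pilots, and then treat both sides identically. Calculate the stored-to-fresh ratio for each fiber class, and accept storage only if its whole confidence interval lies between 0.75 and 1.25.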